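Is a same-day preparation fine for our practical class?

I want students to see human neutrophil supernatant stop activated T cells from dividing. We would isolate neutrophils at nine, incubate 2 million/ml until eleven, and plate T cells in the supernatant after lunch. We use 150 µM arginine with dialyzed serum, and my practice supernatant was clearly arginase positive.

Best answer: Start conditioning three days before class. The length of that incubation sets the direction of the result. After two hours, the medium holds a small, rapidly released stimulator and most of its arginine, so students would probably see extra division despite the positive enzyme test. Arginase takes roughly 48 to 72 hours to tip the balance.

Because that window is not widely confirmed, rehearse with 30-minute, 24-, 48- and 72-hour supernatants, checking residual arginine and proliferation against activated cells in fresh medium. Include matching cultures with 1 mM nor-NOHA throughout to show that suppression depends on arginase.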